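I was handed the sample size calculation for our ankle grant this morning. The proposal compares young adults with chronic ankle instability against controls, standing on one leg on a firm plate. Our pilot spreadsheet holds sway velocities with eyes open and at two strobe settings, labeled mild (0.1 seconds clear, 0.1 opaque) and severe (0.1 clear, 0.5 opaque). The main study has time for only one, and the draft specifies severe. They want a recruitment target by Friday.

My target depends on the group difference, so I have to settle the setting first. Opaque time over cycle time gives 50% and 83% occlusion, while one over cycle time gives 5 Hz and 1.7 Hz. The "severe" setting is also slower, so I can't assume it separates the groups better.

I expect controls to sway similarly at both. The ankle group may sway more at the faster one, leaving little difference at the slower. That reversal is weakly supported and could reflect practice, so I need to check our testing order and repeated attempts.

I'll compute 100 × (strobe − baseline) / baseline, test group by setting two-sided, and estimate the standardized group difference, d, separately for each setting. For 80% power at a two-sided 5% level, I need roughly 16 / d² people per group. Halving d quadruples recruitment, which makes this choice expensive to get wrong.

I'll provisionally recommend the faster setting with a conservative d, and request a counterbalanced pilot if ours used a fixed order.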